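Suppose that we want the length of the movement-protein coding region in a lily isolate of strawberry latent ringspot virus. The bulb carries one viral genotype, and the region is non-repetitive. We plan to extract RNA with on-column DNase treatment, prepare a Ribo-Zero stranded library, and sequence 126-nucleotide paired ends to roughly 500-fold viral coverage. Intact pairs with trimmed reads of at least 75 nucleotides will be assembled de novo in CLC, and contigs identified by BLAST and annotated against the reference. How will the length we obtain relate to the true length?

I am comparing a sequence assembled from this isolate's reads with a reference from another isolate, so I need to consider whether either step could impose a false length.

Could the assembler join distant reads and skip a stretch, making an apparent deletion? That usually needs a repeat at both ends of the skipped segment, a mixture of genomes, or chimeric reads outweighing sparse correct ones. Here the region is non-repetitive and there is one genotype. At roughly 500-fold coverage, with paired reads of at least 75 nucleotides, occasional chimeras should be heavily outnumbered. Local coverage would have to collapse almost completely, and even that would more probably break the contig than produce a clean deletion.

I also wonder about the boundaries, because the movement protein is cleaved from the RNA2 polyprotein and its limits are assigned partly by homology. A misplaced cleavage site would shift the absolute length, even if the same convention made two isolates agree. Within one virus species, though, the flanking sequence should align well enough to transfer the annotation. The reference only labels the contig, so it cannot force its own length on the intervening sequence.

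I expect the assembled length to equal the true length, to the nucleotide between the annotated boundaries. If it is substantially shorter or longer than the reference, I would read that as a real difference in the lily isolate. Mapping the reads back should show continuous coverage and normal pair spacing across the region.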